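Can a working system give no response? Modest pressure gradients inhibit contractions in short rat lymph vessel segments but rarely in healthy long ones, probably because shear stays too low. In general, conditions adequate for one preparation can leave another below threshold, making "less" look like "none".

**Worked case.**

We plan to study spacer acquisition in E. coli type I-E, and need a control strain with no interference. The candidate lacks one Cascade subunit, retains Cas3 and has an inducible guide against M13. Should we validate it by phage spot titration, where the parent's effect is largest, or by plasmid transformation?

This validation depends on a negative, from a test favoured for its performance on something stronger. The parent matches the short segment and the candidate the long one. Residual activity could pass unseen and contaminate a supposedly interference-free control.

Choose transformation. Plaques can miss weakened interference altogether, presumably because repeated infection masks it, so the fix here is a different readout and not a bigger stimulus. The evidence is slim but includes a subunit deletion.

Electroporate three independent, pre-induced batches with 10 ng each of empty, target and escape plasmids, alongside parent and no-spacer strains. As a working standard, accept the candidate only if its target-specific reduction is indistinguishable from the no-spacer baseline and its confidence interval excludes threefold.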